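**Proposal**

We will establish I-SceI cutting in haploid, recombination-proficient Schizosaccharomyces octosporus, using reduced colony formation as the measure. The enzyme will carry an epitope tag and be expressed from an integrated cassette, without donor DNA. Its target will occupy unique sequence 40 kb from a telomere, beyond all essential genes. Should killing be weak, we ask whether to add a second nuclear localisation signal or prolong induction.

**Review**

Both fallbacks assume that success must be visibly harmful. Methods scored by harm undercount whatever the host tolerates. Mild Newcastle disease vaccine vectors, for example, give falsely low counts in cell lines that become infected but show little damage.

Here a tolerated break could make a working nuclease seem useless. In S. pombe, nearly every cell can survive cutting near a dispensable end: the tip goes, and degradation can extend about 19 kb inward to a repeat that acquires a new end through recombination. Whether S. octosporus does likewise needs testing.

Before changing the enzyme, compare active and inactive versions by Southern blot during the first hours of induction. If cutting is efficient but plating is normal, map several survivors by PCR over tens of kilobases inward. Then relocate the target to an internal site with essential genes on both sides and no nearby flanking direct repeats, and confirm that cutting there kills.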